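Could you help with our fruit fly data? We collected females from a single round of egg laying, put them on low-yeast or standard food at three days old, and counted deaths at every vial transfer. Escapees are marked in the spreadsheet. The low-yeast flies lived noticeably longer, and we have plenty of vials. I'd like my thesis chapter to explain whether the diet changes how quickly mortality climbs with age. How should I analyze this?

Set up the experiment again, with new parents and freshly cooked food, before answering that question. Plenty of vials will give you narrow intervals, but those describe only this batch. Another batch can gain just as much survival while the apparent effect moves from slope to baseline.

For each batch, count time from the diet switch, censor escapees, and run this with R's flexsurv package:

`flexsurvreg(Surv(t, event) ~ diet, anc = list(shape = ~diet), data = d, dist = "gompertz")`

The diet effect on shape is the slope change, Δb, and its effect on log rate is the baseline change. Read them together, since a higher fitted baseline forces a flatter slope for a given benefit.

Test the gap between batches with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and repeat for baseline. Look for effects of comparable sign and size. Calling either parameter unchanged also takes narrow intervals around zero.

I'm extrapolating from sparse mouse work, so your repeat is the real check. If time runs out, give the Cox hazard ratio and survival curves, and leave the aging question open.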